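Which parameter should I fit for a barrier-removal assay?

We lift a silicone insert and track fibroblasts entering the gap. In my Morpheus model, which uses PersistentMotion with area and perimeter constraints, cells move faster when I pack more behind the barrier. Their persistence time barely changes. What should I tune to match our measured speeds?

The usual first move is tuning adhesion, but you could be fitting an artefact. Propelled Potts cells can fragment and slide through neighbours, inflating crowded speeds. Your flat persistence makes that worth checking.

Colour cells individually and count connected pieces per cell at each density, allowing for periodic edges. Then rerun every density, adding only ConnectivityConstraint, and confirm that isolated cells still move realistically. The trend can reverse, though only testing will tell for your settings. If the speed-up goes away with the fragments, it was spurious. Fit parameters only with intact cells.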